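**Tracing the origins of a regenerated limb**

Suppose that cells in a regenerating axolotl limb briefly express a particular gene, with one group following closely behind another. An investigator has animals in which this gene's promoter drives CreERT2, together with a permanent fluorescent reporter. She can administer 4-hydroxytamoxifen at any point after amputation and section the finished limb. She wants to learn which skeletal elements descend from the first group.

The chance of labelling a cell depends on both the available drug and the amount of CreERT2 it contains. If the promoter strengthens before the drug clears, an early treatment can mark the second group more completely than the first. Treating before expression begins is an unreliable remedy, because dwindling drug then acts on weak Cre.

Begin by comparing nuclear staining for the oestrogen receptor domain across stages, using identical treatment and imaging. Establish when recombination starts by PCR for the recombined allele. Estimate the minimum persistence of the drug by dosing before the promoter becomes active.

Next, treat separate sets of animals at progressively later morphological stages. Once the skeleton has formed, calculate labelled area divided by total area for each element, and compare elements within each limb. Those that lose label first descend from cells that finished expressing the gene first. Direct labelling of that group is best done with a driver the second group lacks.

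Low coverage alone does not establish a small contribution, since recombination may be inefficient. A constant or declining promoter may produce no late bias, which is why the staining comes first.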